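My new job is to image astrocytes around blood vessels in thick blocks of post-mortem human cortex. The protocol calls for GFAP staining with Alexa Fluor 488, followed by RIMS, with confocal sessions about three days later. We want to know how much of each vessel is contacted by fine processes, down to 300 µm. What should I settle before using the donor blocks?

I need the thinnest processes to stay visible, or I will underestimate contact. That makes the medium my first concern, since iohexol in RIMS takes signal from Alexa Fluor 488 however good my staining is.

OPTIClear has less iohexol, though enough to cause some dimming. The two look alike initially in human brain. By day three, staining seems to hold up better in OPTIClear, but that is a judgement by eye, so I want my own measurement at that delay.

I'll mix 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, each w/v in water, and set pH 7–8 with hydrochloric acid. After imaging stained offcuts in buffer, I'll put half in RIMS and half in OPTIClear, allowing a minimum of six hours at 37 °C. Keeping them in their media and my settings fixed, I'll measure processes against background superficially and at 300 µm, then repeat on day three.

The blocks go into OPTIClear if it gives better contrast then. A tie means I keep RIMS.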